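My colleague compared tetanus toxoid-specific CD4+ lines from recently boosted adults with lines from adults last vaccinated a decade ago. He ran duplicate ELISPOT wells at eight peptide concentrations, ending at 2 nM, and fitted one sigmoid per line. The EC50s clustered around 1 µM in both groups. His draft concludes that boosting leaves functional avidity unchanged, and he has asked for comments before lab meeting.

Comparing fitted EC50s is the usual first choice, and it would serve for clones or parallel curve shifts. In these mixed lines, however, it shows only that the majority populations are similar. Boosting could have changed a high-avidity minority, whose faint low-dose response would be flattened by the fit and cut short at 2 nM.

I would rerun the lines down to 0.01 nM, matched for expansion and specific-cell frequency, with about 30,000 cells per well and several unstimulated wells. He should write down his criterion first: the endpoint is the last consecutive dilution with unsubtracted counts at least double background and about five spots above it. He can then compare groups by Mann–Whitney test, counting lines positive at every dose as tied.

Recently boosted donors may simply give more spots, which would lower their endpoints too. He should therefore compare backgrounds and replot everything as a fraction of each line's maximum. This readout is not well established and there may be no tail, so any difference should be reproduced on fresh plates.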